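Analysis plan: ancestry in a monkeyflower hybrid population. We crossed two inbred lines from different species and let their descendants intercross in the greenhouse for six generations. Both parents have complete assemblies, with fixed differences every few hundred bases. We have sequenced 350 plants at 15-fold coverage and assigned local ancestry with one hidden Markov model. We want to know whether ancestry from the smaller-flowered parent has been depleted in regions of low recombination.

A quick reading of an ancestry map can mistake missed tracts for missing ancestry. That happens with old, rare introgression, whose short tracts are easier to detect where recombination is low. Callers then disagree at fine scales, and the correlation with recombination can turn falsely negative.

Our population is six generations old. Its tracts should span tens of centimorgans and typically contain thousands of diagnostic sites, so they are readily detected at any local recombination rate. One caller is enough, and we will use the standard analysis.

1. We will remove poorly mapping sites and confirm that each parent is assigned its own ancestry.
2. We will average ancestry across plants in 1 Mb windows and compute each window's recombination rate.
3. We will correlate the two and jackknife over chromosomes, because neighboring windows share tracts.
4. We will compare the estimate with neutral simulations of our breeding design.

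A positive correlation beyond the neutral range will support selection against that parent's ancestry, although such long tracts cannot pinpoint the genes responsible.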